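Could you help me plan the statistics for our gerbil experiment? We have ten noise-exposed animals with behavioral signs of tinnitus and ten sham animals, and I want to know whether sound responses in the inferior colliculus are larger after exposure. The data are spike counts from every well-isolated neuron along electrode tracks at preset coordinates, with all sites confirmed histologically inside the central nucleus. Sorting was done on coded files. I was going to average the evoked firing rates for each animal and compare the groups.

Your plan is sound. The collicular comparisons that need extra work are those in which someone outlines the nucleus on an fMRI scan and averages its strongest voxels. There, a tinnitus increase can disappear on switching to a template and one fixed voxel set. Sparse evidence points mainly to the outline, which may influence patients more than controls, so outline and selection have to be varied one at a time.

Your counts come from individual neurons at preset, verified sites, and you kept them all. No drawn boundary sets the pool from which the strongest signals are picked, so that problem does not arise. Go ahead as follows.

1. For each neuron, subtract the prestimulus firing rate from the rate during sound, using identical windows and sound levels in both groups.
2. Average those evoked rates within each gerbil, since the animal is your independent unit.
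3. Compare the ten exposed means with the ten sham means using a two-sample t-test that allows unequal variances.
4. Plot every animal, and report the difference in spikes per second with its confidence interval.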